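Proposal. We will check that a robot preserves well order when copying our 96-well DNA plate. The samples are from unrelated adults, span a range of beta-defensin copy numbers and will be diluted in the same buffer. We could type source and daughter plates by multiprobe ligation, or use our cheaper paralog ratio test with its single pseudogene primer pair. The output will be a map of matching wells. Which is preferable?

Review. The second option relies on one recognition step, and such steps persistently miss sequences that fit them poorly. A primer-site variant could make a four-copy donor read three, so a report of that person's genotype would have to leave four open.

However, this harms a conclusion only if it needs the true count. You are comparing each DNA with itself, and a copy hidden in the source well will be equally hidden in the daughter. A rotated or shifted plate will still disrupt the pattern. Use the ratio test, run both plates under the same conditions, and compare the calls directly.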